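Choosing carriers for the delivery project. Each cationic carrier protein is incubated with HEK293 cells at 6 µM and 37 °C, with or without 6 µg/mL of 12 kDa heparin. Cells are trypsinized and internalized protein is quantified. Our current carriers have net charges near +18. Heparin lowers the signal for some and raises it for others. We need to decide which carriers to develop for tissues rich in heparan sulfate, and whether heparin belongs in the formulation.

This screen supplies twelve proteins for every chain, and a chain holds only about three. Such mixtures can aggregate and raise uptake severalfold, probably through endocytosis, so selecting only inhibited carriers could discard good candidates.

1. Calculate R, protein molarity divided by chain molarity. Chain µM equals µg/mL divided by kDa.
2. Obtain n, the proteins bound per chain, by calorimetry or roughly as 55 divided by protein charge for this heparin.
3. Before ranking anything, titrate across R = n, here 24 µg/mL. Include R ≤ n/3, here 72 µg/mL upward, where competition is expected. This step matters most, because low doses can also inhibit and labs disagree.
4. Check protein alone and unspun low-dose and high-dose mixtures by dynamic light scattering to detect aggregates.
5. Repeat enhancing doses at 4 °C against cold protein alone, and at 37 °C with 20-residue fragments. Particles, cold inhibition and no fragment boost together implicate aggregate endocytosis.
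6. Select carriers using heparinase-treated or deficient cells, which test heparan sulfate dependence directly.
7. Require a cytosolic readout before formulating with heparin, because whole-cell totals include endosomes.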